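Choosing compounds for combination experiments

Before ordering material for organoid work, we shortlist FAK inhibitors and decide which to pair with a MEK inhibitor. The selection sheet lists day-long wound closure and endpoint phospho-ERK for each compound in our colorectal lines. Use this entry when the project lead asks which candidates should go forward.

1. Rank FAK inhibition by pY397, because ranking by ERK suppression can eliminate working compounds. In Caco-2 cells, a FAK inhibitor can elevate phospho-ERK at both one hour and one day while pY397 and migration drop.

2. Before choosing pairs, blot both kinases at both times in each line. Reports conflict, and ERK phosphorylation falls or holds steady in some systems.

3. Divide treated phospho/total by same-time vehicle phospho/total, testing two-sided to catch increases. Never dismiss a MEK partner as redundant on the assumption that ERK is already suppressed.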